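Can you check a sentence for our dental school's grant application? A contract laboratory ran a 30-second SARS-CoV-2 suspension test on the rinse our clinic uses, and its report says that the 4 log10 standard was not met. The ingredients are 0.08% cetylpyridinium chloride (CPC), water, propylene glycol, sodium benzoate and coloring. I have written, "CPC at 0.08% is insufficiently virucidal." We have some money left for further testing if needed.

Change it to, "The tested rinse missed the standard, a result that probably underestimates CPC because the rinse contains benzoate." That preservative can suppress CPC enough to turn a pass into a failure.

Spend the remaining money on testing CPC alone and adding ingredients back, since retesting only the bottle would repeat the bias. Get the full recipe, check for other aromatic or hydrophobic anions, and compare molarities (mM = 10,000 × percent w/v / molecular weight).

Order four treatments: 0.08% CPC, the same with benzoate, the rinse, and its CPC-free base. Specify equal pH, soil and timing, prompt stopping, and recovery and cytotoxicity checks. Request log10(control titer / treated titer) against matched controls.

A reproducibly smaller reduction with benzoate shows inhibition. Should both CPC solutions reach the detection limit, have them diluted and rerun. Should the benzoate mixture still outperform the rinse, investigate other ingredients and the actual CPC content.

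Existing evidence is small in scale and covers one strain in vitro, so let this comparison supply the number you quote.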